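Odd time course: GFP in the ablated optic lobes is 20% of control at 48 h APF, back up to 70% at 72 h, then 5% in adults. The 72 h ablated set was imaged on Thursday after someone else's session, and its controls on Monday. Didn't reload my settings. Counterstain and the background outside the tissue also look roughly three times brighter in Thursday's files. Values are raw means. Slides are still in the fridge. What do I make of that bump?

The bump is almost certainly an imaging artifact. Counterstain and background both rose about threefold, and dividing 70% by three gives roughly 23%, close to your 48 h value. That's only a rough check, since channels can scale differently.

- Compare laser power, gain, offset, pinhole and bit depth in Monday's and Thursday's metadata.
- Reimage the 72 h ablated and control slides together soon, reloading your settings from a Monday file and checking for saturation.
- Subtract background at every time point, since raw means overstate what remains.

If the slides have faded, use background-subtracted GFP relative to counterstain as a provisional estimate and repeat that time point. I'd only look for debris or newly expressing cells if the bump survives matched imaging.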